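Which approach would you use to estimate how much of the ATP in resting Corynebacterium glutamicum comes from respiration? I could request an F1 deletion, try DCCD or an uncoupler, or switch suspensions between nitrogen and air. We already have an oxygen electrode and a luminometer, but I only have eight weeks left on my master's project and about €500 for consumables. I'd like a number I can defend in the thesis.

I'd switch suspensions between nitrogen and air, which is cheap and reversible. A deletion could arrive too late and has altered metabolism, DCCD is imperfectly specific, and uncouplers provoke ATP hydrolysis.

Use washed cells at OD600 around 5 from four independent cultures. Give them 20 minutes each of air, nitrogen and air, sampling every 10 to 15 seconds just after switches. Syringe samples straight into cold perchloric acid (0.5 M final), since stray oxygen restores ATP within seconds, then neutralise and check spike recovery.

Report the percentage of the ATP pool that is oxygen-dependent. Pool size isn't production, so also estimate respiratory ATP flux from oxygen uptake, assuming a P/O range of 1 to 2. If time remains, add DCCD with a solvent control as a cross-check.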